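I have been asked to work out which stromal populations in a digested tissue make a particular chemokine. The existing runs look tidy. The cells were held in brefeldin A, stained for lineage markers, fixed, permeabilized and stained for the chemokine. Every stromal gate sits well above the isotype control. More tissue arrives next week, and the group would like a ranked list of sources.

Before ranking anything, I need to know where that protein sits. Permeabilizing lets the antibody inside, but it still binds chemokine on the outside, so a cell coated by its neighbors looks like a source. Brefeldin A leaves that coat in place, and the isotype cannot expose it because the binding is specific.

I will give the new cells about four hours of brefeldin A, counting digestion, and split each sample. One half gets stained cold and intact, then fixed and permeabilized. The other gets stained after permeabilization. Antibody, concentration and settings must match, and each half needs its own background control. Using background-subtracted medians, I will rank populations on total minus surface, a rough estimate because fixation alters staining.

Internal protein could have been endocytosed, so I also need qPCR on each sorted population. I will list a producer only where both measures agree, and inspect nonstromal cells before naming a main source.

Capture can exceed half a population's signal, but the evidence is narrow. Surface divided by total will tell me whether it matters here.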